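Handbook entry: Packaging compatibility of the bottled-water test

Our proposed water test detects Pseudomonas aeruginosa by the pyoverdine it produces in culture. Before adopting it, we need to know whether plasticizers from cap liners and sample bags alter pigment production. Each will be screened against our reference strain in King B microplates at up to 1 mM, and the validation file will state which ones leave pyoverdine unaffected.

1. Record an unchanged well as "negative in King B microplates." A broader statement is unsafe. In one or more P. aeruginosa strains, some plasticizers pass that screen yet lower pyoverdine by approximately 20–80% at 1 mM in M9 succinate flasks. Our strain needs its own check.

2. Retest each negative at 1 mM in M9 succinate, using 5 mL per shaken 50 mL Erlenmeyer and one flask per replicate. This is the essential step, because it reproduces the conditions in which the reductions appear. Do not substitute wells of the same medium, as the available evidence suggests that the vessel plays a part.

3. Grow solvent controls alongside, for example with 0.1% ethanol. Matching the solvent keeps its effects from being attributed to the plasticizer.

4. Measure culture A580 and supernatant A405. Calculate A405/A580 to allow for growth, then divide by the control value.

5. Read cell-free blanks of every plasticizer, and review the two absorbances individually. Droplets may scatter light and make the ratio look inhibited. Note any clumping, which makes A580 a poor measure of growth.

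6. Before moving this check into plates, compare vessels directly. Use a single M9 succinate inoculum for triplicate wells and flasks with solvent or 1 mM compound. Include the flask-active plasticizer TXIB at 1 mM, because agreement among negatives cannot show that plates detect anything. Approve M9 succinate plates only when reductions occur in flasks and each recurs at a similar size in wells. Failing that, retain the flasks.

7. Attach dose, medium and vessel to every conclusion. Several plasticizers show no significant reduction even in flasks, and for those write "no detectable effect at 1 mM in shaken M9 succinate flasks."

8. Follow up any flask reduction, since activity at 1 mM does not establish interference at trace levels. Test that plasticizer at expected leaching concentrations under the water test's own conditions, and accept or reject the packaging on that result.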